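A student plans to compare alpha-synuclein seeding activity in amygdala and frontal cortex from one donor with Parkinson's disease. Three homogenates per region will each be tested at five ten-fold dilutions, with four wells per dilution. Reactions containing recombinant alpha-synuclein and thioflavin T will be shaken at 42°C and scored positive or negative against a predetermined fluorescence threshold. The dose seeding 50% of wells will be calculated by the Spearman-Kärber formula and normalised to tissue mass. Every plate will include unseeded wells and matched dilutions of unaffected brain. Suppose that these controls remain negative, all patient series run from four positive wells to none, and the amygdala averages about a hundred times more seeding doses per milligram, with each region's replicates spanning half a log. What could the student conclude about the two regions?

The student could conclude that, in this donor, the amygdala contains much more alpha-synuclein seeding activity per milligram than the frontal cortex, by roughly a hundredfold.

The negative unseeded wells and unaffected brain dilutions indicate that the signal depends on seeds in the patient tissue. Every series also runs from fully positive to fully negative, so the 50% endpoint is bracketed, as the calculation requires.

The Spearman-Kärber formula gives the same value to different patterns with the same total of positive wells, so it is fair to ask whether it is too coarse for this comparison. With four wells and ten-fold dilutions, one extra positive well moves the estimate by 0.25 log, or about 1.8-fold. That would matter for a two- or threefold difference. Here the gap is two logs, equivalent to eight such steps and four times the spread among replicates, so the coarseness cannot account for it.

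The result can be reported as mean log SD50 per milligram for each region, with the three homogenate values shown and a difference of about two logs.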